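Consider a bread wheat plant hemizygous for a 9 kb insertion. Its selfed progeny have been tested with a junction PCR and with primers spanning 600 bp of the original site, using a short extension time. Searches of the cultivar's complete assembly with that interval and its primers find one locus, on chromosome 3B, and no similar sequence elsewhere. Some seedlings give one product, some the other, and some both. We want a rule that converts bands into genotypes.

Start with what each chromosome contributes. An intact allele provides the 600 bp spanning product but has no junction. An interrupted allele provides the junction product, but its spanning primers lie about 9.6 kb apart, too far for the extension time.

A seedling's pattern is the sum of its two alleles, plus anything amplified from elsewhere. That last term matters when a locus has close homeologs or paralogs, as most wheat genes do. With no intact target to compete against, a related copy can amplify in a homozygote and imitate the missing allele. Two-band plants then need their spanning products sequenced.

Here the assembly search found no related copy, so that term drops out and the ordinary rule follows. Two intact alleles give only the spanning band. One intact and one interrupted allele give both bands. Two interrupted alleles give only the junction band.

Since each gamete carries the insertion with probability one half, these classes are expected at 1:2:1. Score them directly from the gel without extra sequencing, and repeat any sample that gives neither band.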